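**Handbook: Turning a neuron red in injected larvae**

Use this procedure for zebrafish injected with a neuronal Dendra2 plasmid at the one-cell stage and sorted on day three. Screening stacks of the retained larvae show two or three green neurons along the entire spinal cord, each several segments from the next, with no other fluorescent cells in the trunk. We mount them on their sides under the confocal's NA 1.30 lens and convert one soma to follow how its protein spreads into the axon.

The expressing neurons are several segments apart, so no second labeled soma sits in the light path. Conversion along the 405 nm cone spoils single-cell marking in densely labeled tissue, where primed conversion with 473 and 635 nm light is the remedy. Here the surrounding cells contain no Dendra2, and the standard violet exposure is appropriate.

1. Take a stack of both channels around the neuron. This provides a baseline and shows any passing labeled axon to avoid.
2. Outline a region inside the soma. Keeping the axon outside it lets you attribute later axonal signal to protein movement.
3. Apply short, low-power 405 nm scans. Violet light converts Dendra2 efficiently, and modest doses limit bleaching and injury.
4. View the cell with 559 nm between scans, stopping once the signal is adequate. Further exposure adds needless stress.
5. Begin the time series immediately, because red protein starts spreading at once. Allow 2–4 hours for neurites to fill.
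6. Look for swelling or beading, since a damaged neuron may give misleading results.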